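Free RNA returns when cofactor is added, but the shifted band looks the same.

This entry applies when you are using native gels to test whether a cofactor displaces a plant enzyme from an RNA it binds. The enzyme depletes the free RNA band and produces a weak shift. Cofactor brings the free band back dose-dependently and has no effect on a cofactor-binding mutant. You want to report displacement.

Possible cause: The cofactor may be stopping enzyme and RNA from precipitating together, leaving affinity almost untouched. This requires cofactor binding just as displacement does, so the mutant fits both explanations. How often it happens is unknown, so check your own samples.

Diagnosis: Rescan with the wells included. Quantify free RNA, discrete complex, well signal, and smear against the RNA-only lane's total, and subtract their sum from one to find the missing fraction. If the returning RNA comes from well or missing signal while complex persists, suspect solubilization. See whether unrelated RNA also disappears. Then prepare enzyme alone and with RNA, each with and without cofactor, and repeat with the mutant. Compare signal in solution before and after centrifugation, because clear-looking tubes can contain aggregates.

Remedy: Reduce enzyme or change salt or detergent until little pellets. Measure Kd in the spun samples by a solution technique, with no cofactor, saturating cofactor, and a nonbinding analogue. Report displacement only when the fold increase in Kd clearly exceeds replicate error and any change the analogue produces.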